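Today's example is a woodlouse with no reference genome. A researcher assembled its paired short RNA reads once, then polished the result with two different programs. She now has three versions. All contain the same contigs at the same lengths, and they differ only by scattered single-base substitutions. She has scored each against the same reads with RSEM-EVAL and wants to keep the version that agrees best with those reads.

Keep the version with the highest score. That is the ordinary procedure, and it answers her question.

Recall when this score needs more caution. Different assemblers produce different amounts of duplication, fragmentation and false joining. RSEM-EVAL tends to reward completeness while going easy on redundancy and misassembly, and TransRate tends to prefer lean assemblies even if genes are in pieces. In that setting, the choice of score can decide the contest. The evidence varies from lab to lab, so when you compare assemblers, check both rankings and measure whole-gene recovery and redundancy separately.

Now look at what varies among her files. Every contig is present in all three, at the same length and with the same joins. No version can gain by carrying extra copies or by breaking up a difficult transcript. What remains is how well the bases match the reads, which the likelihood measures directly.

Any structural errors in the original are shared by all three versions. She can take the top scorer, record the polishing settings and move on.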